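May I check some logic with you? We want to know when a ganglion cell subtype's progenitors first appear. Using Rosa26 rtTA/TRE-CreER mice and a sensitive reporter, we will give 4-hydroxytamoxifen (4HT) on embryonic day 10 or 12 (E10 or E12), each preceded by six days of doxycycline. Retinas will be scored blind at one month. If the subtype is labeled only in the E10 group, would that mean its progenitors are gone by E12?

By keeping the lead time constant, you have also changed how long an inducible promoter waits before its first use. In a developing animal, that wait can cost a promoter its responsiveness, probably through epigenetic silencing. Groups with equally long treatments may then differ greatly in what they can express.

Your E10 group starts doxycycline at E4, and your E12 group at E6. For these alleles, inducibility falls away after about E5. Expect few or no labeled cells of any subtype in the later group, which could make a persisting population seem to vanish.

Anchor doxycycline to the plug date. It has to begin at E2–E4 whichever day you trigger recombination, and a bigger E12 injection won't recover what was lost. Start both groups at E3, trying 1 mg/mL in drinking water, and continue both through E13 with equal 4HT doses. Run doxycycline-only litters to check that labeling really dates from the injection. Then confirm that the E12 retinas contain plenty of other labeled ganglion cells before attaching meaning to a missing subtype.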